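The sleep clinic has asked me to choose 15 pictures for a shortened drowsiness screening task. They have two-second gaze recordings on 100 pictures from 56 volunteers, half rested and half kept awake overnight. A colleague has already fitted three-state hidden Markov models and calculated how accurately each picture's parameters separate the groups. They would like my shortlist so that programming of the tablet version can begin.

The usual move would be to run one permutation test, sort the pictures by accuracy and take the top fifteen, but both the test and the ranking would rest on one random initialization. Permutation leaves those fits untouched. Even the hundred-picture average might lose significance under another seed, and individual pictures will swing much more. I need to know whether there is a stable signal before I shortlist anything.

First, I'll record twenty seeds and refit every scanpath under each, always with three states ordered by the same rule. This matters most.

Second, I'll reduce the parameters to their first principal component, because 56 cases cannot support many features. Further components must earn their place in nested cross-validation.

Third, I'll cross-validate every picture under every seed. Only training volunteers will inform the scaling, components and classifier, and the groups will share one scaling.

Fourth, I'll generate 2,000 reassignments of volunteers' labels and repeat that cross-validation, using identical reassignments across seeds. If they average well over 50%, I stop and trace the leakage.

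Fifth, the clinic gets each seed's mean, median, empirical chance and p-value. The median may be steadier, but needs its own shuffled distribution, whose center can exceed 50%. I won't give each picture its best seed, since that can make noise look useful.

Sixth, I'll average over pictures and seeds and calculate p = (1 + b)/2,001, where b counts shuffled averages at least as large. This pooling is sensible but unvalidated, so the full table stays beside it. I'll add seeds until their standard deviation divided by the square root of their number is small against the margin over chance.

If significance depends on the seed, I'll call the signal fragile and advise delaying the shortlist while I examine fixation counts and durations. Even pictures that perform consistently will need confirming in new volunteers.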